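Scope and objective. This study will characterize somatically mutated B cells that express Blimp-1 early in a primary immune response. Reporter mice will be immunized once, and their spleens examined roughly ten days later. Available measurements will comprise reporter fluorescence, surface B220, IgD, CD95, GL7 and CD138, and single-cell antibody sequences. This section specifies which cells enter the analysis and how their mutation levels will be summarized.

A rushed analysis of GL7-positive cells alone would make the mutated population look smaller and less differentiated than it is, since GL7 seems to fall as Blimp-1 rises. Accepting every reporter-positive cell would instead dilute it with germline sequences. Eligibility will therefore depend on GL7 and reporter brightness together.

The parent population will be B220-positive, IgD-low and CD95-positive, regardless of GL7. On a plot of GL7 against reporter, wild-type germinal center cells will define the detection limit. The positive range, expected to span 1.5 to 2 logs, will be divided into dim and bright, informed by where CD138 appears.

Cells with GL7 will qualify at either intensity. Cells with little or none will qualify only if bright. GL7-negative dim cells, which are mostly unmutated and probably extrafollicular, will be ineligible. So will conventional B220-intermediate, CD138-positive plasma cells, which carry few mutations this early. Neither CD138 alone nor zone phenotype will be grounds for exclusion, as both would remove relevant cells.

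Cells will be index-sorted for immediate PCR, avoiding feeder culture, which disadvantages bright cells. Recorded B220, CD95 and CD138 will resolve the boundary between GL7-low bright cells and plasma cells.

For validation, we will sequence a few cells from each eligible and ineligible fraction. Follicular B cells will supply the error rate, and reporter-negative germinal center cells the mutated benchmark. Sequences must be in frame with no premature stop. Using only bases scoring at least 30, percent mutation will equal germline mismatches divided by bases assessed, multiplied by 100. A fraction will be retained if most of its cells exceed background. We will also report how many retained cells lie outside the conventional gate.

Prior support is modest, especially for excluding GL7-negative dim cells. We will treat germinal center origin as an inference, make no claim about antigen specificity, and not extend these gates to later or recall responses untested.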